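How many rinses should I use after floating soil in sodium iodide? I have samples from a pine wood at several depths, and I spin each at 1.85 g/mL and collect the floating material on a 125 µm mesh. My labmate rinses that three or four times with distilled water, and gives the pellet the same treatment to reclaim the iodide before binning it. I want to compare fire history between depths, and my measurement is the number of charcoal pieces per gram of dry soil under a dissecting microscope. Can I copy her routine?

Yes, you can copy it. Three or four rinses is a sensible start, and you can add another if crystals appear on drying.

The time to worry about rinsing is when someone needs organic C or N from the pellet. Soil soaked in a sodium salt sheds organic matter as that salt is washed out, so the mineral-associated pool reads low. Those pellets are best dried as they are and weighed with the residue.

Your result is a count of visible charcoal pieces, and your pellet goes in the bin. Dissolved organic matter going down with the rinse water does not enter that count. Removing the iodide actually helps, since it would otherwise leave a crust that attracts moisture and obscures the pieces.

Use a gentle stream, because charcoal is brittle and broken pieces inflate the tally. Treat every depth alike, transfer everything on the mesh to a gridded dish, and count. Then divide by the dry mass of soil you started with and report the mesh size with your results.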